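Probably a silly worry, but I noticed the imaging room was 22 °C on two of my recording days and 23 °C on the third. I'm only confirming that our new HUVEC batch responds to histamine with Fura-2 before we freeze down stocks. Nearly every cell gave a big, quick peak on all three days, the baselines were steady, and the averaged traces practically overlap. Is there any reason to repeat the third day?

No, there's no reason to repeat it. A difference of 1 °C is ordinary room variation, and any effect on calcium kinetics or Fura-2 is far too small to change a yes-or-no check. Steady baselines and big, quick responses in nearly every cell on three separate days show convincingly that the batch responds to histamine.

Note 22 to 23 °C in your records and freeze the stocks while the passage number is low. Keep the averaged trace with the histamine concentration and passage number as a benchmark for future thaws.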